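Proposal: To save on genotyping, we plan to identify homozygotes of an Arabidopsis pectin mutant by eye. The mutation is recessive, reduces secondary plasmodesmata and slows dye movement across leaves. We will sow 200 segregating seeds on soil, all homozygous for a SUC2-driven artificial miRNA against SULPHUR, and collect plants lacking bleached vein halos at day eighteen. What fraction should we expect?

Review: This sorting assumes that the visible product can arise in only one way. If something else sustains it, removing the intended support will have deceptively little effect. Non-replicating HIV particles opened with too little pore-forming peptide can make DNA without an added shell stabiliser that they otherwise need, possibly because leftover membrane holds the core together.

Your halos probably have a second support too. Companion cells pass RNA into the phloem, mostly through primary plasmodesmata, and it unloads in young leaves. Expect smaller but clear halos in homozygotes. You may collect far fewer than a quarter of the plants and discard most of those you want.

Use an ATML1-driven reporter, whose RNA must cross secondary plasmodesmata from the epidermis to bleach the mesophyll. Pick partly regreened blades, genotype the first batch, and check that epidermal silencing persists. Should these plants contain less of the miRNA, compare their mesophyll/epidermis ratio with the parent's, since a lower value still points to impaired movement.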